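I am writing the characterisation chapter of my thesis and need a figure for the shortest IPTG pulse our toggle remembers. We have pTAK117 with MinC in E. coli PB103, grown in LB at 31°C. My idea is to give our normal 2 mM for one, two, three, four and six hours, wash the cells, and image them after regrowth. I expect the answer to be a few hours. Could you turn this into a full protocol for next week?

Your series would give the minimum at 2 mM, which can be more than twice what the circuit needs at a higher dose. Although 2 mM works when left in, it misses a 30-minute pulse and can miss an hour. At 10 mM, expect 30 minutes to switch roughly a third to a half of cells. Build the protocol around both variables.

First, divide one culture among twelve conditions: 2, 5, 10 and 20 mM IPTG, each for 15, 30 and 60 minutes. Keep all four concentrations, because 5 mM can fail completely, and the response can level off by 10 mM with many cells still off. Retain your longer 2 mM samples if you also want a figure for that dose.

Second, add an uninduced culture and one kept in 2 mM throughout. Also pulse a construct lacking the feedback repressor, which should keep no lasting signal.

Third, end each pulse by washing twice, and regrow in IPTG-free LB for three hours. If the feedback-free cells are still on, try extra washes or longer regrowth first.

Fourth, image at least 500 cells per condition and calculate the fraction that are on. Draw the threshold from the uninduced cells. Pulsed cells can be three to four times dimmer than continuously induced ones, so a cutoff based on the bright control would discard real switching.

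Fifth, follow the signal under the growth conditions you will use in the rest of the thesis. In normally dividing cells it can fade after a day, but can last up to two with subculturing every three hours.

In the chapter, give a minimum for each dose that switches cells, together with the fraction switched and the time since washout. Book next week for the whole grid, with 10 mM for 30 minutes as your leading candidate.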